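Can a treatment visibly keep working while the one effect I care about dwindles? I've been reading about volunteers who repeat a social stress test weeks later. Their heart rates rise again, but the test can stop making them ruminate, possibly because the novelty has gone. What seems general is that first exposures can overpredict later ones, while other signs give false reassurance.

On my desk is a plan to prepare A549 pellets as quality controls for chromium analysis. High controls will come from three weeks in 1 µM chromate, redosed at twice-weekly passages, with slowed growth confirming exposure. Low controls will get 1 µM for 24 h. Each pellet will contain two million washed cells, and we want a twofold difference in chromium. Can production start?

This also trusts a repeated treatment to keep delivering what it first did. Redosing is the return visit, slowed growth is the racing heart, and chromium content is the outcome nobody has verified. Cells don't get bored, of course, so I'm borrowing only the pattern. Still, our high controls could turn out to be the low ones.

The sparse A549 evidence points that way. Under continued exposure, chromium can stabilise at roughly a third of its one-day concentration despite fresh chromate and poor growth, with no established cause.

Before production, I'll measure a two-week pilot weekly, at fixed density and time since dosing, beside a 24 h sample. Labels will follow the measurements. If I want one-day pellets that mimic the chronic ones, I'll bracket 0.35 µM. For twice the one-day level, I'll try 2 µM for 24 h.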